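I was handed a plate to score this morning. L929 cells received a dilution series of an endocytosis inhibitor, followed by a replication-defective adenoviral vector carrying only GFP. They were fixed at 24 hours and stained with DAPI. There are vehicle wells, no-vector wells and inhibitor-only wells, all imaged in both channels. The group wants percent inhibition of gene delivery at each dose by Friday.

The usual score is the fraction of nuclei in GFP-positive cells, and its weakness is that it misses infected cells that have stopped glowing. That matters when a virus fuses and kills its hosts, leaving attached syncytia with no GFP. For such a plate, I would also detect clusters of nuclei from DAPI alone.

This vector, though, does not replicate and carries only GFP. It has no protein that fuses cells and no lytic cycle in this line. There is no source of dark syncytia, and a cluster mask would mostly pick up ordinary crowding. The standard score fits.

I will segment nuclei, set the GFP threshold from the no-vector wells, and calculate the positive fraction in each well. Inhibition will be 100 × (vehicle − treated) / (vehicle − no vector), using this plate's control means. I will put nuclear counts next to the results, since the inhibitor could be toxic, and check the inhibitor-only wells for cell loss and background fluorescence. Then I can plot the dose response and send it.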